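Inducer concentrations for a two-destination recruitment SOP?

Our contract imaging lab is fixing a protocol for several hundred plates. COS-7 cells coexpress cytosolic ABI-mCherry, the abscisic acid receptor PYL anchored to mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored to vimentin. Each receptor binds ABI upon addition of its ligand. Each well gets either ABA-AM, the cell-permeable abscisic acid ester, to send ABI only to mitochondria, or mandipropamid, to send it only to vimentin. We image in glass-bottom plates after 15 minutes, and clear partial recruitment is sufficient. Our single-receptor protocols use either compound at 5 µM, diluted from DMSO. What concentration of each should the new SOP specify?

The 5 µM dose comes from cells containing one receptor, where excess ligand costs little because ABI has only one destination. With both receptors present, each ligand must also leave the other receptor inactive. The single-receptor protocols never tested that property, and the new assay needs only partial recruitment, so saturation has little value.

Mandipropamid binding was engineered by reshaping the receptor pocket, making appreciable activation of ordinary PYL unlikely. It also enters cells readily and acts at nanomolar concentrations, so 5 µM is a needless excess. A dose of 200 nM should give clear recruitment well within 15 minutes.

The reverse direction is less secure. PYR^Mandi descends from an abscisic acid receptor, and its weak response to the free acid does not guarantee indifference to ABA-AM. The ester enters rapidly and is hydrolysed to a charged product that can accumulate above the bath concentration. The intact, neutral ester might also fit the altered pocket. Either route could send some ABI to vimentin at 5 µM, and because mitochondria often lie along vimentin, the error could escape notice. The same efficient loading makes a 25-fold lower dose plausible for the intended receptor.

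Competition for ABI should not matter while the unused receptor remains unliganded. Each well receives one compound, so washout and reversibility are irrelevant. DMSO is negligible at these dilutions, and 15 minutes allows time for entry and ester cleavage.

Specify 200 nM ABA-AM and 200 nM mandipropamid. Partial recruitment is very likely with mandipropamid and reasonably likely with ABA-AM, while cross-activation at 5 µM remains an unproven risk. Before locking the SOP, run one plate testing both compounds at 200 nM against each receptor alone, confirming recruitment at 15 minutes only with the matching receptor.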